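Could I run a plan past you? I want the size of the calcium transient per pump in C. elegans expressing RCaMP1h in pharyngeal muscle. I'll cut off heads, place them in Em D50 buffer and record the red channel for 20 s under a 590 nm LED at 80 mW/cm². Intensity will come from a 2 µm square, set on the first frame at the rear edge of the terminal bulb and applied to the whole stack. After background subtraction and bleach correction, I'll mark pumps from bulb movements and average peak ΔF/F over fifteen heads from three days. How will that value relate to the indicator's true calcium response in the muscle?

At first glance, the average should give you the indicator's response per pump, since RCaMP1h brightens with calcium and you've corrected for background and bleaching. But you're identifying pumps by bulb movement, while your square stays still. The rear edge can shift by roughly a micrometre or more during contraction, which is comparable to the whole square. Bright muscle will slide into or out of it, so even a calcium-insensitive fluorophore would give a transient.

Would fifteen heads average that away? I don't think so, because the movement coincides with every calcium rise and you're placing the square similarly each time. If the edge pulls away, the response will shrink or even invert, and if brighter tissue enters, it will be inflated. Either effect could rival the real signal.

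So your value will mix calcium with motion, and won't reliably measure the true response. I'd integrate background-subtracted fluorescence over a region containing the whole bulb throughout the pump, or track the bulb, and check the remaining artefact with pharyngeal mCherry.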